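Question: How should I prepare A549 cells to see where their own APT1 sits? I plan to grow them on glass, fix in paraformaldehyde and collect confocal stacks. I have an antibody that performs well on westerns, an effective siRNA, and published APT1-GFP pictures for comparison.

Best answer: A western presents protein unfolded, whereas fixation locks it in with whatever surrounds it, and an antibody can't report what it can't touch. The receptor Siglec-1, for instance, is undercounted when it clings to sugars on its own cell. APT1's epitope is probably obstructed too, so ordinary Triton staining may falsely suggest that there's nothing to see.

Try denaturing the fixed, quenched cells instead. Use 5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 95°C for 5 minutes, and wash at least three times before blocking. This can bring out a mainly mitochondrial signal. Put those GFP pictures aside, since the tag seems responsible for their Golgi and plasma membrane pattern. Success varies by lab, so compare with Triton and believe whichever signal your siRNA removes.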